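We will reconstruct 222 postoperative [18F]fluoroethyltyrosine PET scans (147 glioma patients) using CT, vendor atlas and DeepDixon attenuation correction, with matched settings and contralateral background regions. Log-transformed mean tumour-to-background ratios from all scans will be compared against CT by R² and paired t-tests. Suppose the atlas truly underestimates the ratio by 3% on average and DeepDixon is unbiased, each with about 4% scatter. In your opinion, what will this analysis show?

The paired t-test was built for independent pairs with roughly normal differences. Logging suits your proportional errors, but some scans share a patient, whose skull and implants may reproduce the same error. Even if repeats were perfectly correlated, the standard error would rise only from about 0.27% to roughly 0.33–0.4%, depending on how the repeats are distributed. That cannot hide a 3% bias, although it somewhat raises the chance of a spurious DeepDixon difference. Clustering by patient fixes this.

R² measures how well values track each other and ignores a constant offset, which is what a proportional bias becomes after logging. With equal scatter, it will barely distinguish the methods. If ratios vary between scans by roughly 15–25%, both should give about 0.93–0.98.

I expect the analysis to recover the truth through the t-tests. The atlas will show a clear underestimate of about 3%, with a 95% interval of roughly 2.5–3.5%, t near 11 and p far below 0.001. DeepDixon will most likely show no significant difference, with a mean within about 0.5% of CT. Report limits of agreement too, roughly −11% to +5% for the atlas and ±8% for DeepDixon, since these describe individual scans.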